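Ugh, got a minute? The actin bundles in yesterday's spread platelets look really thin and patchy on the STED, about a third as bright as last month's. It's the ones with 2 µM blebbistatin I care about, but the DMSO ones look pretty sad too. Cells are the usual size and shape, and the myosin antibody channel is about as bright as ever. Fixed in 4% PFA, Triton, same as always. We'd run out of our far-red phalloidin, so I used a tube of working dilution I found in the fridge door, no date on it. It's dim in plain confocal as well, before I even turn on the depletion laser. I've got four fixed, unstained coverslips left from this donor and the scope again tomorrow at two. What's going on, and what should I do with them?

The undated phalloidin is almost certainly the problem. It loses activity when stored diluted, and weak labelling makes continuous bundles look thin and patchy. Dim DMSO controls argue against the drug, dim confocal images clear the depletion laser, and normal shape and myosin suggest the cells are fine.

Borrow or buy a proper stock today, ideally last month's conjugate, or another STED dye such as STAR 635P or ATTO 647N if you deplete at 775 nm. Stain just two coverslips first, one DMSO and one blebbistatin if you have them, and keep the others in PBS at 4 °C. Permeabilise as usual, block in 3% BSA and do the myosin staining. Then give them freshly diluted phalloidin at last month's concentration (typically 100 to 200 nM) for an hour at room temperature in the dark. Wash briefly and mount, today if your mountant needs to cure.

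Check the DMSO coverslip in confocal at last month's settings, in the morning if you can get ten minutes. If the brightness is back, stain the other two identically. If it's still dim, image far-red beads or a known good slide. A dim reference points to the excitation laser or detector, so tell the facility. A bright one points to the preparation, most plausibly a changed mountant or methanol in the fixative, which spoils phalloidin binding. You can try fresh mountant on the spares, but methanol damage means an actin antibody or a new prep.

If no far-red stock turns up, any fresh phalloidin that avoids your myosin channel will confirm the diagnosis on one coverslip. The rest will keep for a week, so I'd move the booking.

Leave yesterday's images out of the analysis, because any effect of 2 µM blebbistatin is likely to be subtle and poor labelling could mimic or hide it. Bin the old tube, and freeze the new stock in small, dated aliquots.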